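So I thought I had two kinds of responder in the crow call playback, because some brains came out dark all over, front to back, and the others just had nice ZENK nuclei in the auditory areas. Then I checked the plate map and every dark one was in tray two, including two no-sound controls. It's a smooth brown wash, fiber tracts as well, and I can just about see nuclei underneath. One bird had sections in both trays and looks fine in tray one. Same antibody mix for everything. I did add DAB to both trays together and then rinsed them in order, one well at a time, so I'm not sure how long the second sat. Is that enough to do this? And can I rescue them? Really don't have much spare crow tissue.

Yes, a few extra minutes in DAB is enough, and it is very likely what happened. The dark controls and the bird split between trays show that this is a tray effect, and a smooth wash over fiber tracts fits overdevelopment. The deposit is essentially permanent, but if you can see nuclei, you may still get usable data.

I would try the rescue in this order.

- Dehydrate, clear and coverslip as usual, without counterstain, keeping a couple of sections in buffer if they are still unmounted. Image at 12 or 16 bits with enough light to see through the tissue.
- Convert to optical density and subtract local background, using a rolling ball a few times wider than a nucleus. Count blind to treatment.
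- Compare matched regions from your split bird. Similar counts are encouraging, while lower counts in tray two suggest faint nuclei are lost. One bird cannot give you a reliable correction factor.
- If counts agree, include tray in the analysis, provided both treatments occur in each tray. Otherwise, use tray two only for the qualitative pattern and stain two or three spare auditory sections per affected bird, alongside some from tray one birds.

I would avoid bleaching, since it can strip signal along with background and damage the tissue. Restaining the dark sections won't remove the wash either.

For the next run, develop one playback section under a microscope to choose the time, often 2 to 5 minutes, and give every well exactly that. Mesh inserts let you lift a whole tray into buffer at once. Without them, start and stop wells in the same order at 20 to 30 second intervals, one tray at a time. Have the rinse trays filled before adding DAB, and follow with three 5 minute washes. If a properly timed tray still turns brown, look for inadequate washing after the peroxidase reagent.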